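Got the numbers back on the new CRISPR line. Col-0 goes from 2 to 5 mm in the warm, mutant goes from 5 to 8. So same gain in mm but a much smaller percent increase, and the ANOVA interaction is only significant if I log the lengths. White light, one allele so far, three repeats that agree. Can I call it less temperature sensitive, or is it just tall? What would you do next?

I'd call it tall with a retained warm response for now. Both lines gain 3 mm, and the log test asks whether the fold changes differ (2.5 versus 1.6). Report both, but a smaller ratio from a taller baseline doesn't establish reduced temperature sensitivity.

Next, compare both lines at about 10, 40 and 100 µmol/m²/s, warmed from germination and after four cool days, keeping day length fixed. A consistently smaller gain, including at matched cool heights, would support your claim. Height matching alone won't settle it, because intensity and schedule change the response itself. A tall mutant like cry1 can fall above or below wild type in percent response, though yours may not. Include dark-grown seedlings to check that 8 mm isn't near the mutant's growth limit, and measure YUC8 and IAA19 induction a few hours after warming.

Meanwhile, start a second allele or complementation, which either interpretation needs.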